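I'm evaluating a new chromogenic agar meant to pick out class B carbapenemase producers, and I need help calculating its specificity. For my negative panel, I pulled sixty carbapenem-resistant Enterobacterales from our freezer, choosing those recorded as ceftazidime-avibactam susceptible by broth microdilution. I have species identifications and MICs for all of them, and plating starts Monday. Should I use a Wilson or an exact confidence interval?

Wilson is fine, but first establish that your negatives are negative. Some isolates with working class B enzymes test susceptible at the zinc levels of normal broth, even by microdilution. Your agar could detect them correctly and be scored wrong. The proportion differs too much between collections to apply a correction.

Screen all sixty by PCR for NDM, VIM and IMP. Check any carriers by EDTA-modified carbapenem inactivation, since some may simply have a defective gene. Move active producers to the positive panel, list unresolved carriers separately, and then calculate specificity.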